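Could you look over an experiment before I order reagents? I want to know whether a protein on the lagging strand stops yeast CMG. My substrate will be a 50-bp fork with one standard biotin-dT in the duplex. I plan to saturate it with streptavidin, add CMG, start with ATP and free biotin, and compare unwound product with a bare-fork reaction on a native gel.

Your streptavidin would already be there while CMG loads. On short forks, such a roadblock can halve unwinding, probably by obstructing binding, and you could mistake that for stalling. Load CMG first with ATPγS, add the roadblock, and then add ATP with excess biotin. Confirm binding by checking that the shifted fraction matches a reaction without free biotin.

Free biotin also releases streptavidin from internal biotin-dT in duplex DNA without any helicase, mimicking bypass. Order the fork with a PEG4 spacer, and test retention on the duplex under your assay conditions.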